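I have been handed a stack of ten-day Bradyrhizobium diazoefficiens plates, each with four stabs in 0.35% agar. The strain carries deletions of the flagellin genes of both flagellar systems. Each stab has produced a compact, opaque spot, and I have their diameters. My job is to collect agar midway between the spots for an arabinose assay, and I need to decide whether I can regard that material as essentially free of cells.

I should collect the midway agar as planned and treat it as essentially cell-free, with an ordinary sterility check. I would hesitate with a swimming strain, because an apparently empty gap between its colonies can hold around 10⁸ CFU/ml. This strain makes neither kind of flagellar filament, though. It has no way to send swimmers ahead of the visible growth, and the compact spots fit that. Densities for motile cells have no bearing on my samples.

I will mark the midpoints, keep the plates level and remove 100 µl from each with a fresh wide-bore tip, staying well away from the stabs. For the check, I will disperse one extra sample in 900 µl of diluent and spread 100 µl on growth medium. No colonies after about five days means less than roughly 100 CFU/ml of agar.

Arabinose can still diffuse towards the growing spots, so I will use an uninoculated plate of the same age as my concentration reference. The assay can then go ahead without a cell-density transect.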